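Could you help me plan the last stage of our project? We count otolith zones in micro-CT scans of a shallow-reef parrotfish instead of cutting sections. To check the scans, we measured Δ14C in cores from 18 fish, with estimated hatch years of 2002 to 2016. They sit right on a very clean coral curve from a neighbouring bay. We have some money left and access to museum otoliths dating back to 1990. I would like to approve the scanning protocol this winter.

Spend the money on the museum otoliths before approving anything. A clean coral curve can run higher than local fish, even where rivers discharge, and your match would then mean the scans miss zones.

Mill the outer 0.2 mm beside the sulcus from 25 to 30 local adults with capture dates spread across the collection. Fit Δ14C against the midpoint of edge formation, then subtract this line from the coral over shared years. Dividing by the annual decline estimates the years missed, roughly two for +5‰. Approve the protocol only if your cores agree with the edge line.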